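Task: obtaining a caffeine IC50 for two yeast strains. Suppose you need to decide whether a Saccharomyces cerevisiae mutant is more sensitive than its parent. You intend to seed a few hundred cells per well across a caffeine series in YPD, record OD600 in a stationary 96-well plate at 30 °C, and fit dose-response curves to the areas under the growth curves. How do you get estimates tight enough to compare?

A few hundred cells in a motionless well is the weak point. Yeast seeded so lightly forms isolated microcolonies, and replicate OD traces diverge despite the small counting error. Your IC50 fits would inherit that scatter. Heavier seeding gives an even lawn and repeatable traces.

To prevent the problem, adjust log-phase cells to OD600 0.02, based on a standard spectrophotometer reading. Combine 100 µL with 100 µL of double-strength caffeine and pipette gently three to six times. Leave shaking off, and fit both IC50s from wells started this way, at 0.01 in 200 µL.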